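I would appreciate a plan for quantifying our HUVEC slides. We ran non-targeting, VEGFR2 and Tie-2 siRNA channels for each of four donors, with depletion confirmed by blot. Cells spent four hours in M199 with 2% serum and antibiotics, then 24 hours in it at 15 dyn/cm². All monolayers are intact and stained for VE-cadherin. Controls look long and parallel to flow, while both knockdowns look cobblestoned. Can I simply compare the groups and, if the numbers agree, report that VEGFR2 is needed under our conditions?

Yes, the ordinary comparison will answer your question. VEGFR2 experiments can mislead when HUVECs are sheared in EBM-2 with 2% serum, where knockdown leaves alignment and elongation intact and the receptor appears dispensable. Your cells were sheared in M199, where the requirement shows, so you can go straight to measuring the slides you have.

1. Code the slides so that whoever images and segments them does not know the treatment. Record the direction of flow on every image.
2. Image at least five fields per channel, at preset positions away from the inlet, outlet and side walls. Collect more than 500 cells per channel.
3. Segment the VE-cadherin outlines using identical settings for all groups. Discard cells cut by the image border, and inspect overlays for merged or split cells.
4. Fit an ellipse to each outline. Divide its major axis by its minor axis for elongation, and express the angle between the major axis and the flow on a scale from 0 to 90 degrees.
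5. Define parallel and perpendicular angle ranges before decoding the slides. Report those two fractions separately, because cells that turn across the flow differ from cells with no preferred direction.
6. Reduce each channel to its mean elongation and its two fractions. Cells sharing a channel are not independent replicates.
7. Compare each knockdown with the non-targeting group, using donor as a blocking factor and Dunnett's adjustment for the shared control. Plot every channel and give differences with confidence intervals.
8. Confirm that the Tie-2 group shows the expected loss of both responses, which demonstrates that your analysis detects a real defect.

If the measurements support what you see, report that VEGFR2 is required for normal HUVEC alignment and elongation under these conditions. State the medium, serum, shear and duration as usual.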